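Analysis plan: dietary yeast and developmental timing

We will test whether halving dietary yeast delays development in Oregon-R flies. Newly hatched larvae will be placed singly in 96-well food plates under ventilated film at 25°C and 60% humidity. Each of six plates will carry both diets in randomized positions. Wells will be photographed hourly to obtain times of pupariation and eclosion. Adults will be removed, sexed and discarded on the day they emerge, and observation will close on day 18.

Each animal will remain in its original well. Plate replacement becomes important when adult Oregon-R males are maintained in sealed wells, where weekly changes give lower four-week survival than changes every 2–3 days. In this study, an animal's record is complete when it emerges. Its later survival cannot alter either measured time, so no adult transfer schedule is needed.

The analysis will proceed as follows.

1. We will take the midpoint of the larval collection window as time zero. Pupariation will be assigned to the first image showing a puparium, and eclosion to the first showing an emerged adult. The scorer will not be told the diet.
2. We will exclude wells that received no larva or more than one, and report how many were excluded.
3. For each diet, we will report the proportions that pupariate and eclose. Animals that die and those still developing on day 18 will be listed separately, because timing among successful animals does not describe them.
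4. We will calculate larval duration as pupariation time minus time zero, and pupal duration as eclosion time minus pupariation time. Their sum, the time from hatching to eclosion, will be the primary outcome.
5. Within each plate, we will subtract the mean time on standard food from the mean on reduced yeast. We will report the average of the six differences with a 95% confidence interval based on the t distribution with five degrees of freedom.
6. As secondary analyses, we will repeat this calculation for each stage and each sex, to see where any delay occurs.

A positive difference whose interval excludes zero will be read as slower development on reduced yeast among flies that emerge. We will prepare one set of six plates and image it through to the end of the assay.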